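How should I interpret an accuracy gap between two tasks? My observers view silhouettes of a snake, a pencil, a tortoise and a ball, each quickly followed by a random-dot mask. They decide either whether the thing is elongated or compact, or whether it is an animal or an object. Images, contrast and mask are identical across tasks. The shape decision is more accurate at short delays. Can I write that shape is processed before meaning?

Your snake and pencil are both thin, so the dots may erase them most easily. Observers could then answer "elongated" whenever they see nothing, a trick that cannot help with animal versus object. Identical settings do not prevent this.

Before claiming anything, test present/absent detection with half the trials blank. Compute each observer's d′ = z(hit rate) − z(false-alarm rate) per silhouette at mid-range delays. Thicken or strengthen the weak silhouettes until detection is similar, then rerun both tasks with those images. Evidence for this fix is thin, so recheck detection during the rerun.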